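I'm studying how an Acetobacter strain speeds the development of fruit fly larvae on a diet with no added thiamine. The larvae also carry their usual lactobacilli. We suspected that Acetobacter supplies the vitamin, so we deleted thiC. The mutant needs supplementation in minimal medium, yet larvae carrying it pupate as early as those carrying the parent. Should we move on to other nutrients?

Keep thiamine in play. ThiC makes the pyrimidine precursor, and many bacteria can salvage its relative, hydroxymethylpyrimidine (HMP). If the food or other microbes provide HMP, your mutant could still be making thiamine in the vial.

The deciding experiment is a block after that entry point. Delete thiE, which encodes the coupling enzyme, in frame in the same parent, checking the genome for redundant enzymes. Compare pupation with parent, thiC and thiE strains, keeping the diet and lactobacilli unchanged.

Also incubate washed, thiamine-depleted cells of each with and without a harmless dose of HMP. Measure thiamine and its phosphates by HPLC, and test whether the preparations support larvae. Include vehicle and HMP-only controls.

If only the thiE mutant delays pupation, and HMP restores production in thiC but not thiE cells, salvage probably concealed thiamine's role. If neither mutant delays it, this strain's thiamine synthesis is probably dispensable here.

Bypass is only a possibility in your flies. Complement thiE, assay the food for HMP and thiamine, and count bacteria, since poor colonization could also slow development.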